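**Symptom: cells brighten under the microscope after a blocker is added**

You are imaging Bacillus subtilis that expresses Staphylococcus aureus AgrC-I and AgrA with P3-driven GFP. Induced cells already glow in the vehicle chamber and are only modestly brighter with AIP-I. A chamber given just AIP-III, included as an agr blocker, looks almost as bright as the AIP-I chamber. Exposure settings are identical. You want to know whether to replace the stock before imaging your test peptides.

**Likely cause:** The stock may be fine. AIP-III inhibits AgrC-I in S. aureus, but in B. subtilis it can produce around seven-tenths of the cognate increase. Membrane differences are one unproven explanation. Separately, basal AgrA activity lights up untreated cells and can limit the contrast to about twofold. Fresh peptide would change neither effect.

**What to do:** Use AIP-II as your specificity control, and expect it to be dimmer than vehicle. Measure background-subtracted intensity per cell, then compute (test − vehicle)/(AIP-I − vehicle) without clipping values below zero. To improve contrast, image uninduced and AgrA-only cells, then try less inducer while rechecking growth and inhibitor responses.

Give every test peptide two chambers, one alone and one with AIP-I. A peptide that brightens cells alone yet weakens the AIP-I response is a partial agonist here and could be a native blocker. Settle important cases in an S. aureus reporter. B. subtilis carrying the complete operon will not serve, because AIP-III can fail to inhibit that too.

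These rough sizes rest on limited 24-hour data, so pilot your own imaging times.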